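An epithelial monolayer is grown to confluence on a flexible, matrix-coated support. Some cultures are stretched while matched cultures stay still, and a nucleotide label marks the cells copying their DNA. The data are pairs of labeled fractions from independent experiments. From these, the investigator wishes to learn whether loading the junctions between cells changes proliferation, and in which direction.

Define R as the stretched fraction divided by the static fraction. Strain acts on junctions, but also on matrix adhesions, where it can activate growth-promoting focal adhesion kinase (FAK) even if few adhesions are visible. Suppose, as a simple model, that the two effects multiply. Then

log R = J + F,

where J and F are the junctional and FAK contributions on the log scale. A negative J and a similarly sized positive F give R near one, just as no response would. The plain comparison cannot separate these cases.

To remove F, inhibit FAK from two hours before stretch through the end of labeling. Treat static cultures equally, so that the drug's baseline effect divides out. Now log R approximates J.

To show that this remainder is junctional, compare α-catenin and control knockdowns under the same inhibition. Losing α-catenin should bring log R toward zero. Run these alongside vehicle and inhibitor alone in at least four experiments.

Support for this model is limited and varies between laboratories, and J can be positive. Measure its sign, confirm that the drug prevents a stretch-induced rise in phospho-FAK, and repeat with an independent means of blocking FAK.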